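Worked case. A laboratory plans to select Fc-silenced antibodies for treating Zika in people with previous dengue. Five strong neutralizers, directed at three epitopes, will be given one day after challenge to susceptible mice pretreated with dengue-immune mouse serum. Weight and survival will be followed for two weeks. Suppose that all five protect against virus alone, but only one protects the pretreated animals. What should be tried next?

The four losses would appear only when a laboratory imitation of the patient's immunity is added. A failure of that kind belongs to a pairing, and either partner may be responsible. Replacing the candidates makes sense only if the imitation is faithful in the respects that matter.

Here, mouse antibodies represent the cross-reactive antibodies of a person, although the two species make different repertoires. In dengue treatment models, antibodies defeated by mouse serum can still protect against human serum, probably because therapy depends partly on outcompeting the enhancer. That finding is narrowly supported, and for Zika it is only a suspicion. If it holds, the laboratory could abandon as many as four useful antibodies.

The next experiment should therefore keep the candidates and change the serum. Obtain sera from at least two Zika-naive people convalescent from primary dengue. Find the peak enhancing dilution of each on K562 cells, and measure how far each candidate lowers infection at that dilution. In dengue, this reflects protection across epitopes better than neutralization or avidity, but any cutoff needs recalibrating for Zika.

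Pilot the same sera in mice, then retest all five alongside a nonbinding antibody and a nonimmune-serum group. If serum source matters, some of the four should now protect. Eliminate those that fail with the human sera, and retain the mouse result only for ranking.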